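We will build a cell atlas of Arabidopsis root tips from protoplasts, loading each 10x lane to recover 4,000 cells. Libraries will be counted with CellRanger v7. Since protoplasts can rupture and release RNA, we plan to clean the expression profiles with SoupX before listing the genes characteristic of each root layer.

Accepting default calls could let nearly empty droplets raise estimated contamination severalfold, erasing genuine expression. Wherever calls far exceed 4,000 and include a separate low-UMI peak, we will therefore set `--force-cells=4800`, going higher if needed to leave part of that peak in view. We will then discard barcodes below each library's histogram valley, except RNA-poor populations with their own markers. SoupX will receive the reclustered remainder and the full raw matrix. As the supporting evidence comes from animal tissue, we will require similar estimates at neighboring caps.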